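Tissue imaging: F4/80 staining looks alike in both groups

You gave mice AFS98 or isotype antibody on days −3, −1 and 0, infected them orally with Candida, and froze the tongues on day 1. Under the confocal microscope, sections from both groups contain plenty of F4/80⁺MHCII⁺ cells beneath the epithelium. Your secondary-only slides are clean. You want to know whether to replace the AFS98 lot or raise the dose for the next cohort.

Declaring failure could discard a treatment that worked. Unlike in many organs, four days of CSF1R blockade in infected tongue leaves Langerin⁻ CD11c⁺MHCII⁺ macrophage-like cells about as numerous as in controls. The cells that disappear are Langerin⁺ dendritic cells.

Before changing anything, stain epithelial sheets for Langerin and compare cells per unit area with infected isotype controls. Near-complete loss indicates active antibody. Switching to CD64 will not help, because these dendritic cells also express it strongly. Support for this pattern is limited, so quantify the subepithelial cells too, as partial loss is possible.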